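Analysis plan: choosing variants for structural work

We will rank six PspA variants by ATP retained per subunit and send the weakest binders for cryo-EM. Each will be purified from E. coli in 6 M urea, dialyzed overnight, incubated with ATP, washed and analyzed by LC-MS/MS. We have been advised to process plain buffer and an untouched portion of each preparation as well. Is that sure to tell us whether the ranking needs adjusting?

Yes, for background nucleotide, provided trace spikes are detectable. Refolded Synechocystis PspA can give ATP and ADP peaks without receiving either, so with ATP-only blanks a poor binder could rank too high.

We will extract each batch without ATP alongside its treated samples, placing buffer blanks throughout extraction and injection. Signal in those blanks will trigger cleanup and repetition. Where a preparation contributes appreciably, we will first try subtracting its content per mole of protein. Because this misses replacement of already bound nucleotide, we will select variants by net gain and report it as such.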